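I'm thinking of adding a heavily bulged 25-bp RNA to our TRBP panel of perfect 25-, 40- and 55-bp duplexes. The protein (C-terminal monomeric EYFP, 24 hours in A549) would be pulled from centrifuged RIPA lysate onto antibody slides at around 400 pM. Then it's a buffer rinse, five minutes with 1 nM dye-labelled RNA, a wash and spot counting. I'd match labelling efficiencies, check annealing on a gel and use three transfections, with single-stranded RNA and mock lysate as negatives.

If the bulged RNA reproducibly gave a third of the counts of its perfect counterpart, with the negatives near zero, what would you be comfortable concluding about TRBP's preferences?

Each spot represents a labelled RNA that bound within five minutes and survived the wash, so your counts combine capture and retention. If TRBP treated the two RNAs alike, matched labelling and comparable protein density should give similar counts. The blank mock lysate argues against sticking to the slide, and the single-stranded control argues against binding through the dye.

Could EYFP or a lysate protein create the preference? The tag is monomeric, has no appreciable RNA affinity and is identical in both measurements, so it is unlikely to discriminate threefold between them. Partners such as Dicer or PACT could accompany TRBP, but overexpression, RIPA extraction, dilution and rinsing should leave them a minority. To explain your result, they would have to supply about two thirds of the perfect-duplex signal or alter much of the captured TRBP. That is unlikely when TRBP itself binds duplex RNA tightly.

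The bulged duplex might also come apart, leaving labelled single strands that go uncounted. Roughly two thirds would need to be unpaired. If your gel shows clean annealing and the assay uses ordinary salt at room temperature, that much separation during brief handling is unlikely, even at 1 nM.

I would be comfortable concluding that TRBP prefers a continuous duplex to this heavily bulged one of similar length under your conditions. That fits its binding domains recognising stretches of regular A-form helix, which bulges shorten and distort. The bulged RNA is still a ligand, since it sits well above the negatives. I would report about threefold less binding in this assay, without converting that into a threefold difference in dissociation constant, since a washed endpoint cannot separate slower association from faster release. Nor would I extend it to single mismatches or small bulges.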